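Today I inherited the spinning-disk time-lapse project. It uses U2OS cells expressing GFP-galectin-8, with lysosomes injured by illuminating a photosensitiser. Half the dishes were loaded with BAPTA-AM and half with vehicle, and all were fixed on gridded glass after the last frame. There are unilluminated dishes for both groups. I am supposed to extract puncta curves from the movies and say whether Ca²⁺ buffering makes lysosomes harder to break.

What would a flat curve mean? The lysosomes might be intact, or they might be broken and unable to attract the reporter. Galectin-8 can need a local Ca²⁺ leak to arrive, and BAPTA would capture that Ca²⁺. Good vehicle movies cannot settle this. The dependence is unproven for light injury and overexpressed reporters, so I must check it here.

I will immunostain the fixed dishes for endogenous galectin-3, which is still recruited under chelation, plus LAMP1. I must segment it without using the GFP masks, or I will discard the very lysosomes I need. My damage score will be mean galectin-3-positive lysosomes per cell, illuminated minus unilluminated, compared between treatments within each independent run.

I will label the movies as galectin-8 recruitment and report what share of galectin-3-positive lysosomes carry GFP. Lost GFP with sustained galectin-3 would suggest reporter failure.

The next run needs equimolar EGTA-AM as a slower buffer, and preloaded dextran. Dextran release can verify protection if both galectins drop, and can address the small, early lesions that galectin-3 tends to miss.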